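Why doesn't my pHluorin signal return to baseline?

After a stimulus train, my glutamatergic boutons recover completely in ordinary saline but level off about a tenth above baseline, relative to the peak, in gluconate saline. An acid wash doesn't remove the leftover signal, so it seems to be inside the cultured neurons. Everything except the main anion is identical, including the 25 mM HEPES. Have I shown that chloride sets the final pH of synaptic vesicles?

The natural first move is to check that the recipes match and then credit chloride with the difference. Unfortunately, matching HEPES doesn't match its effect. Normally vesicles reach their resting pH despite the buffer they swallow. In low chloride, their endpoint becomes sensitive to it. The suggested reason is that chloride efflux supports glutamate entry, which balances the charge of pumped protons. Without that help, pumping stops early.

Your acid wash only tells you where the signal is. Varying HEPES in normal saline won't settle the cause either. Do this instead.

1. Run both 5 and 25 mM HEPES with each of three anions: chloride, gluconate and methanesulfonate, which doesn't buffer. This is the decisive comparison. Iodide is unsuitable because many chloride pathways carry it.
2. Change baths shortly before acquisition so the cytosol changes little. Use a luminal VGAT antibody to separate out GABAergic terminals, which may behave differently.
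3. Since substitution lowers amplitudes, scale each trace between baseline and the end of the train. Fit an exponential plus a free offset, P.
4. Get the acidification rate by quenching rapidly with MES saline, pH 5.25, right after the train. Acquire about five frames per second and fit the fading protected signal. An unstimulated quench supplies background and exchange speed. Controls should have a time constant of roughly 5 seconds at room temperature.
5. For an internal offset, calculate q = 0.0096 + 0.648P and pH = 7.09 − log10(1/q − 1)/1.35. This assumes resting pH 5.6 and bath pH 7.3, and puts yours near 6.3.

If the offset vanishes with methanesulfonate or low HEPES but the slowing stays, report a chloride effect on rate and a buffer-dependent endpoint. That is the likely outcome, though the evidence behind it is thin. If nothing removes the offset, examine retrieval and free calcium alongside a true chloride requirement.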